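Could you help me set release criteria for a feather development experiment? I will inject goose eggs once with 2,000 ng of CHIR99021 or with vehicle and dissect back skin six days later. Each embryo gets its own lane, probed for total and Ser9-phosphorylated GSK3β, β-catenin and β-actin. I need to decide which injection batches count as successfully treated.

Expect weaker total GSK3β in treated skin at six days, so demanding matched bands could reject good batches. The drop has no known cause and later gives way to recovery or overshoot, so don't demand a drop either. Normalize GSK3β and β-catenin separately to β-actin in replicate treated and vehicle embryos. Show the phospho and total bands beside any ratio, which a shrinking total raises by itself. Try β-catenin as your criterion: if it separates treated embryos from vehicle variation with comparable loading, release batches on that, whatever GSK3β does.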